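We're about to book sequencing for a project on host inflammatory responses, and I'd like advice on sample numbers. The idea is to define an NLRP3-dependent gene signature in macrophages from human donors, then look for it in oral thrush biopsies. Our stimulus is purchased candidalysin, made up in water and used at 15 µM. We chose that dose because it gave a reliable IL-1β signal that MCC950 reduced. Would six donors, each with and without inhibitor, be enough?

Sequencing now could give you a signature of particle uptake that you would attribute to candidalysin. In water this peptide can remain largely as microparticles, which mask its potency and can activate NLRP3 themselves. More donors won't correct that, so settle the stimulus first.

1. Dissolve fresh powder straight into neat DMSO, using 302 µL per net mg for 1 mM. Don't try to rescue the aqueous stock.
2. Titrate 0.1–10 µM on primed cells for three hours, with matched, tolerated 1% DMSO. Read IL-1β and LDH, and pick a dose where IL-1β is still climbing, probably 1 µM or lower. Keeping 15 µM could mainly kill cells.
3. Check both preparations for microparticles at 200× beside vehicle.
4. Repeat the inhibition with 2 µM MCC950 for one hour beforehand, including nigericin as a control.

If only the particulate stock is inhibited, rethink the signature, although NLRP3 could still matter in patients. The evidence comes from one cell line and other groups report mixed results, so verify this in your donors' cells. Then size the study around the validated stimulus.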